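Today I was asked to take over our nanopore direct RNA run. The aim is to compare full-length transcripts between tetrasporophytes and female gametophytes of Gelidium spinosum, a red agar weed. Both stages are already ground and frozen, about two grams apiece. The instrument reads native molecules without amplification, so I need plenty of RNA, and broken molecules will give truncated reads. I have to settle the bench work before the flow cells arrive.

I need both mass and length, and I would normally reach for CTAB/LiCl for fear of polysaccharide blocking a column. Lineage is the better guide, though. Browns need CTAB because of their phenolics and alginate. Mine is an agar producer, where shutting down RNases promptly seems to matter more. Guanidine followed by silica should recover upwards of four times as much, and generally keep it more intact. A different sequencer changes none of that, and a kit sold for polysaccharide-rich plants offers no reason to expect better.

I'll keep portions to 150–200 mg and run several standard plant RNA columns in parallel. Each portion goes frozen into guanidine buffer and is vortexed at once. Then I'll spin it clear, mix the supernatant with ethanol, load, wash, dry, elute and remove DNA.

Only a couple of agar producers underpin this advice, so I'll begin with three portions of one powder. A big yield won't prove the RNA is whole: I want 28S/18S of 1.0 or above. Below about 80 ng/µL, I won't put much trust in absorbance ratios.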